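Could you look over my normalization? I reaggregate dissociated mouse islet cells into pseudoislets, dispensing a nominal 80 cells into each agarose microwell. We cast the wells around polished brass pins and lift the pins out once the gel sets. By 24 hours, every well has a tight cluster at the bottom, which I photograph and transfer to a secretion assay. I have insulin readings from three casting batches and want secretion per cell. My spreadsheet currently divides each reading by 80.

Treat 80 as an upper bound until you have inspected the walls. Pulling pins out can tear agarose, and the rough surface catches cells mechanically even though they cannot adhere to it. Polishing or coating the pins does not reliably prevent this. A tenth to a half of the cells may be stranded, most for days, while the rest form a convincing pseudoislet. Secretion per cell could therefore be up to twice your estimate.

On your next run, do the following:

1. Keep the suspension stirred and count about ten test dispenses to establish actual delivery.
2. At 24 hours, before transfer, image several wells per casting batch from rim to bottom. This matters most, because photographs focused on the cluster miss cells above it. Fluorescently labeled cells in spare wells are easier to count.
3. Subtract the cells outside the cluster from the cells delivered. This is the starting number to use for normalization. Dividing it by cells delivered gives the collected fraction.
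4. Cross-check by counting nuclei in a few early clusters.
5. Report seeded and measured numbers separately, with the standard deviation, number of wells and time.

If losses are large or uneven, consider making wells without pins. Put 100 µL of 1.5% agarose at 40 °C in each well of a 96-well plate. Center a flat-tipped needle with a 260 µm bore 3 mm above the liquid, and blow filtered 25 °C air at about 10 L/min for 30 seconds. Adjust flow and distance together, since a weak, distant jet leaves no proper cavity and a strong, close one makes the liquid oscillate. Then image settling. It can finish within minutes in smooth wells, and lingering cells suggest defects.

The loss range rests on thin evidence, so do not use it to correct your existing readings. Report those per cell seeded, stating that incorporation was not measured.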